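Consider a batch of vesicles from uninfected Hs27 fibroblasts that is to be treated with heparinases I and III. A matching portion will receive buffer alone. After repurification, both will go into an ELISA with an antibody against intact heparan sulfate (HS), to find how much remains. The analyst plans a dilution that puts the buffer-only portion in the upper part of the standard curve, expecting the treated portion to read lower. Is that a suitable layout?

The molecule this ELISA measures is the very one the enzymes destroy. Successful digestion leaves less intact HS for the antibody to detect, so the buffer-only portion is the high sample and the layout is suitable.

Planning only for a decrease causes trouble when the readout is attachment. At 4°C, these vesicles bind Hs27 cells about 2- to 2.5-fold more after HS is digested from either surface, despite being partly blocked by heparin. Laboratories differ in what they find, so anyone measuring attachment should check the direction with mock-treated and digested cells, at unsaturated settings that can hold a several-fold rise. This plate involves no attachment to cells, and the ordinary procedure applies.

1. Divide the preparation into two equal portions.
2. Incubate one overnight at room temperature with heparinase I at 0.6 milliunits/mL and heparinase III at 0.3 milliunits/mL. Keep the other in buffer for the same period.
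3. Repurify both in the same way and measure their particle concentrations. Matching the input matters most here, since vesicles lost during cleanup would otherwise be mistaken for HS removed by the enzymes.
4. Load equal particle numbers in replicate wells, together with blanks and standards. Use a dilution that places the buffer-only sample high on the curve but inside its quantifiable range.
5. Develop the plate, subtract the blank and convert the readings to HS concentrations using the standards.
6. Divide the treated value by the buffer-only value to obtain the fraction remaining. If the treated sample falls below the quantification limit, use that limit to report an upper bound.

Placing the control high on the curve leaves most of the working range available for the loss that is being measured. The analyst should run the plate as designed and read a lower signal as removal of HS.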